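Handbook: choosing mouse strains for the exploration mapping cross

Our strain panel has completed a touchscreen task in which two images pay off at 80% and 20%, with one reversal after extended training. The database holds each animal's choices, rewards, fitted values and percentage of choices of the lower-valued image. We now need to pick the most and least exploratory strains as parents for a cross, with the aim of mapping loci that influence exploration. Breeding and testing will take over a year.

1. Do not choose parents from the stored percentage. After reversal, the lower-valued image is mostly the former favourite, so you could spend the year mapping habit. Late trials are also affected, because habit can persist dozens of trials beyond value relearning.

2. Rank strains on lower-value choices at the pre-reversal plateau, because habit does not inflate these.

3. Score each image separately after reversal, dividing its choices while lower-valued by the trials on which it was lower-valued. Record both denominators. A strain that is high only for its former favourite may be habitual or slow to relearn.

4. Fit all trials with P(old) = logistic(βΔQ + κΔH), where differences are former favourite minus alternative, to estimate value weight β apart from habit weight κ. Start each trace at zero, update H ← H + η(c − H) with c = 1 if chosen and 0 otherwise, and estimate η. Cross-validate hierarchical models with strain effects on β, κ or learning rates. Prefer parents contrasting in both β and plateau score.

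5. Before breeding, analyse simulated habit-only and randomness-only strains on our schedule, since this separation is unproven. If it fails, name the trait "lower-value choice rate" and allow both meanings for any locus.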